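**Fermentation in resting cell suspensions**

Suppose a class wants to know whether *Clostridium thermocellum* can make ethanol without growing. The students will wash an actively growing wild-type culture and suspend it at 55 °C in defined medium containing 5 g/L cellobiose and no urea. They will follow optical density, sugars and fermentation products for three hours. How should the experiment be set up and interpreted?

Leaving out urea, the nitrogen source, is a sound way to stop growth here. It becomes misleading in long incubations, because under these conditions nitrogen-starved cells stop fermenting after about a day, with roughly half the sugar unused. A multi-day experiment could mistake that starvation response for a limit on non-growing cells in general. The class will finish in three hours, while fermentation is still under way.

1. Prepare anaerobic defined medium without urea, keeping cysteine and sodium sulfate at their usual concentrations. Warm it to 55 °C.
2. Harvest growing cells and wash them anaerobically in medium lacking urea and sugar. This removes nitrogen that could support further growth, along with products from the starter culture.
3. Distribute equal amounts of cells among replicate test bottles and two sets of controls. Complete-medium controls show that the washed cells can still grow. Sugar-free controls show how much product forms without added cellobiose.
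4. Sample at the start and every half hour. Read OD600, and use the period over which it is flat to assess non-growing cells.
5. Measure cellobiose, glucose, ethanol, acetate and lactate in each sample.
6. Calculate fermented cellobiose as moles of cellobiose consumed minus half the moles of glucose released. Each cellobiose contains two glucose units, and any that remain in the liquid have not been fermented.
7. Divide the cellobiose fermented in each interval by elapsed time and biomass to obtain a specific rate. Divide the ethanol formed by the cellobiose fermented to obtain a yield.

If ethanol rises above the sugar-free control while optical density stays level, the cells are fermenting without growing. Use the urea-free medium as planned, and report the result for the three-hour period.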